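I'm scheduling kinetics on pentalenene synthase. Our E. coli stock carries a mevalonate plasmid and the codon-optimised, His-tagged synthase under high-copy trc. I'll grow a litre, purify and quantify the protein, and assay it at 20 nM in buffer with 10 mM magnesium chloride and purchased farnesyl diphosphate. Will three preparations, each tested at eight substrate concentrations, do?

The common worry is a missing metal cofactor, but your buffer supplies magnesium. Your strain does resemble those in which an abundant precursor meets too little of the enzyme that finishes the job. In such cells the last step restricts output, and the backlog probably suppresses the supply too. That is why terpene production is better started with the synthase under T7 in a DE3 host and the pathway moderately expressed.

For this to affect a measurement, however, the cell has to be setting the enzyme level and providing the substrate. You will pipette both into a tube, with no upstream pathway to inhibit, and trc is a perfectly ordinary way to obtain assay protein.

Go ahead with your three preparations. Spread the eight concentrations either side of Km, measure initial rates, fit each preparation separately, and report the mean and spread.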